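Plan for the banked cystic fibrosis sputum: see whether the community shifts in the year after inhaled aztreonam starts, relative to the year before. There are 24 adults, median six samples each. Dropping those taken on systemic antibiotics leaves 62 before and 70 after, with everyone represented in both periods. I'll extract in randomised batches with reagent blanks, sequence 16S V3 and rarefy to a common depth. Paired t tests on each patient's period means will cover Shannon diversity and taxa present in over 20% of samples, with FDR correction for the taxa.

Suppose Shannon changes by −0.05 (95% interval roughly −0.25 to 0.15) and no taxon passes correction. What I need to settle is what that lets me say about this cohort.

Let's follow a bacterium into the tube. It meets aztreonam in brief pulses, usually in alternating 28-day cycles, and may be suppressed, then recover before sampling. If killed, its DNA can linger and still be counted. That could hide a brief effect, but a population displaced for months should eventually lose its share of reads. Once frozen, its DNA changes little. So we are measuring sustained composition, which suits our question.

Could heavily sampled patients distort the result? We reduce each person to one before-and-after difference, so we have 24 independent, equally weighted values, and stable differences between patients cancel. Sparse sampling makes some means noisier, but that scatter is already in our interval.

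We can therefore say that, in samples taken off systemic antibiotics, this cohort showed no detectable shift in mean Shannon diversity or common taxa in the year after starting aztreonam. The interval argues against an average Shannon fall beyond about 0.25 or a rise beyond 0.15. The taxon result is weaker, since modest changes could miss correction, so we should show those intervals too. We haven't excluded transient or individual responses, or a fall in bacterial load, which relative abundances cannot measure.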